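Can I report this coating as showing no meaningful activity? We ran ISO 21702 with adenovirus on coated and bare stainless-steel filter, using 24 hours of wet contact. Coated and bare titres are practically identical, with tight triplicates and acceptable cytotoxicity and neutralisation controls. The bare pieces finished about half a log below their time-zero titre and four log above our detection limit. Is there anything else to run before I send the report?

Yes, you can report that, and you need no extra run.

A near-zero reduction misleads when the bare material removes so much virus that an active coating only matches it. Stainless filter can do this to coronavirus OC43, with losses of four log or more over a wet day. The warning signs are an uncoated loss well above roughly one log, or titres near the detection limit. In that event you would add plastic dishes incubated for the same time, to separate decay from substrate activity, and retest by brief drying if the metal proved active.

Your bare pieces lost only about half a log, however. That covers natural decay and any effect of the steel together, and it leaves four log in which a working coating could have shown itself.

Calculate the usual reduction, which is the mean log₁₀ titre per cm² on incubated bare pieces minus that on coated pieces. Record the normal validity checks, including minimum control recovery, and state that the conclusion applies to this adenovirus, filter and exposure.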